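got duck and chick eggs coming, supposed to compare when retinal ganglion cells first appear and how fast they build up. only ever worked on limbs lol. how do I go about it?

I'd collect a staged series from both species, stain sections for ganglion cells, and compare by both incubation time and Hamburger-Hamilton stage. Pekin ducks hatch at about 28 days against 21 for chicks, so you need both scales to separate a retinal difference from generally slower development. Your limb staging will come in handy.

Incubate at 37.5°C with about 55 to 65% humidity. The first chick ganglion cells appear centrally around E2 to E3, so take HH13, 15, 17 and 19 for onset, then HH23, 26, 29 and 31 for accumulation. Expect ducks to lag by roughly half a day to a day early on, and more later. Run a small pilot, then aim for four or five embryos per stage, setting about a third extra for losses. Check your local rules for embryo work too.

Fix whole heads up to about E5, and eyes with the cornea punctured thereafter, in 4% paraformaldehyde for 1 to 2 hours at room temperature. Sink them in 30% sucrose, embed in a consistent orientation and cut 12 µm cryosections.

Stain for Islet1, Prox1 and DAPI, and count Islet1-positive nuclei lacking Prox1, which marks horizontal cells. TuJ1, neurofilament and RA4 catch early neurons, but in chick they also label other neuronal precursors, which shape and position won't distinguish. From about E6 (HH27 onward), cross-check with Brn3a or exclude cells with choline acetyltransferase, since cholinergic amacrine cells also have Islet1 without Prox1. By HH31, Islet1 is spreading further, so rely on a parallel Brn3a series, although Brn3a comes on later and misses some ganglion cells. These timings may differ in duck, so check marker overlap in your pilot. Test the antibodies on an older duck retina first, so that poor cross-reactivity doesn't masquerade as late onset.

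For onset, examine every section, because the first patch is tiny. For accumulation, count ganglion cell nuclei as a fraction of DAPI nuclei in matched central and peripheral regions, using three to five sections per eye and treating each embryo as one replicate. Record retinal size as well, since the eyes grow differently.

Flat mounts are better if you want to map the spread across the retina, and EdU birthdating if you need to know when the cells stop dividing. If antibodies fail in duck, use HCR in situ hybridisation with species-matched probes.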